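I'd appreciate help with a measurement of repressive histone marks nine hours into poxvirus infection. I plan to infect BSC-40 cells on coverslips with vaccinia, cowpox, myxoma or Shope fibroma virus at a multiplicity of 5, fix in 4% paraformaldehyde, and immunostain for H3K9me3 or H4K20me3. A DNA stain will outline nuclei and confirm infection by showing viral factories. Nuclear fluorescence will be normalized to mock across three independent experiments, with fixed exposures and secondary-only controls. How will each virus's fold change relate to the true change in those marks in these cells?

What matters is whether any step treats infected nuclei differently from mock nuclei, since a shared effect on staining efficiency cancels in the ratio.

Paraformaldehyde crosslinks lysine-rich histones and can reduce antibody access to compact chromatin. It does not remove the methyl groups, however, and trimethylated lysines themselves do not react with it. To reverse or invent a substantial change, infection would have to alter epitope access considerably. With identical fixation and ordinary permeabilization, modest compression of a difference is more plausible, and nothing here points to severe masking.

The DNA stain also labels viral factories, which often lie beside the nucleus. Including them in a nuclear outline would dilute the mean histone signal. That would require a substantial fraction of the outlined area to be factory, though, and these cytoplasmic bodies are usually distinguishable from nuclei at nine hours. Inspecting the outlines should be enough, and your secondary-only controls cover any secondary antibody sticking to infected cells.

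The coverslip matters because infected cells, particularly with vaccinia and cowpox, can round up and hold the glass less firmly. A smaller projected nucleus looks brighter per pixel with the same amount of mark, but integrating background-subtracted fluorescence over the whole nucleus largely removes that effect. Wash losses would have to be both heavy and related to methylation to bias the result, which is unlikely this early.

I would expect each virus's fold change to follow the true change in direction and approximate size, with an increase reading above one and an unchanged mark reading near one. Antibody staining is semiquantitative, so the numbers won't be exact molecular ratios, but I see no reason for any of these four viruses to give a systematically false answer. Your plan is sound for this comparison.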